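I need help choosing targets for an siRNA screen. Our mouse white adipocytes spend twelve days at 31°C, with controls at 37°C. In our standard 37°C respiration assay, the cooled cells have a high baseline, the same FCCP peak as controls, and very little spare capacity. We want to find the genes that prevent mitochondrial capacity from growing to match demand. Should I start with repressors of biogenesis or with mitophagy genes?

First check that capacity really fails to grow, because you may be screening for a brake that does not exist. Adipocytes adapted to 31°C can exceed controls after FCCP when measured at 31°C, yet merely match them at 37°C. Since the baseline stays roughly 2.5-fold higher in both settings, the warm trace looks like rising demand against fixed capacity.

Before ordering siRNAs, assay adapted and control cells together at each temperature. Allow about 90 minutes of CO2-free equilibration at that temperature, and optimize FCCP for each condition, beginning with 1 µM. Deduct each well's rate after rotenone/antimycin and divide by its DNA content. Then test whether the difference between group maxima depends on assay temperature.

If an advantage emerges at 31°C, look for more mitochondrial DNA per nuclear genome, more complex I–III subunits, and faster ADP-stimulated respiration in isolated mitochondria. Agreement would turn your question into which genes enable the expansion, and you should read that screen at 31°C. Your current target lists become reasonable if the maxima match at both temperatures and those checks also show no gain.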